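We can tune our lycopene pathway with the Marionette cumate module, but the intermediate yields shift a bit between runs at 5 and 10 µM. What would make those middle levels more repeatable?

Your best bet is tighter control of the dose and the cell state at induction. Both 5 and 10 µM lie on the steep part of the Marionette cumate response, so a 10% dosing error can shift expression by roughly 10 to 20%.

Make one 100 mM stock in ethanol and keep single-use aliquots tightly capped at −20 °C, since evaporation concentrates it. Dilute to 1 mM in medium on the day, then add 5 or 10 µL per mL to a batch of medium that you split among replicates. Match the ethanol across conditions.

Next, standardize the cultures. Start from fresh colonies, grow them to exponential phase, and dilute into the prewarmed cumate medium at a fixed OD600, such as 0.05. Use one batch of medium, preferably defined, and keep the flask type, fill volume, shaking and harvest time constant, because aeration and carbon supply affect lycopene independently of induction.

The assay can also drift, as lycopene degrades with light, heat and air. Extract in acetone under dim light until the pellet is colorless, and read promptly near 474 nm. Normalize to dry weight or OD700, where the pigment interferes less.

To find the source, run 0, 5, 10 and 100 µM in triplicate on three days, including a portion of one frozen reference pellet in each extraction. If the reference varies, fix the assay. If the 100 µM yield moves with the middle levels, look at growth conditions, and report yields relative to that control. If only the middle levels move, suspect dosing or induction timing. Pale colonies on plating suggest that nonproducers are taking over, which calls for shorter precultures.

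Variation of 10 to 15% between days is ordinary for a pathway like this. If you need better, build variants with weaker ribosome binding sites that give your target yields at saturating cumate, where small dosing errors hardly matter. To keep one tunable strain, try restoring Ser110 and Ala171 in the Marionette CymR, leaving the rest of the module intact. Its S110G and A171V substitutions make it respond at lower doses and can narrow the graded range. The benefit may depend on your backbone, so retitrate up to about 200 µM and check repeatability at the new middle doses.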